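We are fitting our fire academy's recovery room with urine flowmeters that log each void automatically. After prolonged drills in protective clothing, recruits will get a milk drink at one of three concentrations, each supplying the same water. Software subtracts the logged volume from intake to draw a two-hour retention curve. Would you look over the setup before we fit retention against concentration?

Add a commode that separates stool from urine, and extend monitoring to at least four hours, since bowel effects can peak late. Exhausted recruits may malabsorb the richer drinks without any history of lactose intolerance. Your software would count the resulting diarrhoea as retention, so the true slope could be flat or reversed.

Weigh stools at every concentration. Fit water intake minus urine, stool water, sweat and respiratory losses, trying stool water fractions from 0.75 to 0.90. The effect's size is poorly established, so leave the direction unresolved if the slope changes sign.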